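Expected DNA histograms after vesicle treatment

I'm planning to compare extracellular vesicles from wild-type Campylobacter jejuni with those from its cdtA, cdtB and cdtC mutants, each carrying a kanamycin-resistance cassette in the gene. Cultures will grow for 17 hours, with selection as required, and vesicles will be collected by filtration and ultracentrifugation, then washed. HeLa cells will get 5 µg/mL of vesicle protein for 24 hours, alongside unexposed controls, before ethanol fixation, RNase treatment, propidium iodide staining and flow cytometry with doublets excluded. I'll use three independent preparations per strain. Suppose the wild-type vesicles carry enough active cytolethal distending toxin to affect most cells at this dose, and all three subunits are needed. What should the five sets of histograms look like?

CdtA and CdtC deliver CdtB, whose nuclease activity damages DNA and triggers arrest before mitosis. HeLa cells have a weak p53-dependent G1 checkpoint and cycle in roughly a day, so most affected cells should replicate their DNA and stall in G2 within your exposure. Losing any one subunit should abolish this effect.

The mutants' growth under selection is unlikely to distort the comparison, because washing removes nearly all the kanamycin and mammalian cells tolerate far more than would remain. Any effect of a cassette on downstream cdt genes would also leave the prediction unchanged, since each mutant already lacks an essential subunit.

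Across all three preparations, wild-type vesicles should therefore give a much smaller 2N (G1) peak and a dominant 4N (G2/M) peak, with some cells possibly still in late S phase. The unexposed controls and the cdtA, cdtB and cdtC mutant treatments should all look alike, with a tall G1 peak holding roughly 50–65% of cells, an S-phase plateau and a small G2/M peak of roughly 10–20%.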